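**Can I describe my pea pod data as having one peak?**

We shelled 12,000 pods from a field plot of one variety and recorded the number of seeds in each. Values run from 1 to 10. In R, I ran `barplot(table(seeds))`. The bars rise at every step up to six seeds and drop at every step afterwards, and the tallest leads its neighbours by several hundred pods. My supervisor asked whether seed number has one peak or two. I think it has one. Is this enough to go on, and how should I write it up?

Yes, you can read the answer straight from that chart.

The time to doubt a single peak is when a continuous measurement has been turned into a smooth density curve. A default `vioplot` violin, for instance, spreads each observation over its neighbourhood, and this can fill the valley between two close peaks even in a very large sample. That situation calls for a dip test and a different plot.

Your command, `barplot(table(seeds))`, gives each observed value its own bar showing its exact frequency. Nothing is smoothed or pooled, so the plot cannot have filled in a valley. You can finish in the ordinary way.

1. Confirm that the tally is complete. `sum(table(seeds))` should equal the number of pods you shelled, since `table` drops missing values by default.

2. Convert the counts to proportions with `prop.table(table(seeds))`, so readers can see how common each seed number is.

3. Give the mode, median, quartiles and range. You already have the mode, and `quantile(seeds)` supplies the rest.

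4. Use the bar chart as your figure. Label the axes "Seeds per pod" and "Number of pods", and state the sample size in the caption.

5. Describe what it shows, for example: "Seed number ranged from 1 to 10 in 12,000 pods, with a single peak at six and no evidence of a second mode."

There is no reason to add a density plot or a dip test. With only ten distinct values, a density curve would put weight on impossible fractional seed numbers. The standard dip test assumes continuous data, and it could return a tiny p-value simply because so many pods share each whole number.

Keep the claim to the shape of the distribution. Plants that differ slightly in average seed number can still produce one peak together, but your supervisor asked how many peaks there are, and your tally answers that.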